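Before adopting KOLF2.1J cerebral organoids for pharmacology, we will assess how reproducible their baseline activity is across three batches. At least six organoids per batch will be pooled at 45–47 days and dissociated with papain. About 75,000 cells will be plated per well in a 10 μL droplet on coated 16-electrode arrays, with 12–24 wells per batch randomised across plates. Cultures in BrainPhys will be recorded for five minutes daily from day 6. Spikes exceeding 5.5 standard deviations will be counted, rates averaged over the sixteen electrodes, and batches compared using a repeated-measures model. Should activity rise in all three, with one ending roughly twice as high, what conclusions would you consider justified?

Let's follow the cells from organoid to number. Pooling six or more organoids smooths out individual oddities. Papain and trituration then leave some cells in undigested fragments and kill others, so our 75,000 are a selected population. If each pool is dissociated once, that day's recovery and counting are shared by every well in the batch. They could contribute substantially to a twofold gap, which limits where we assign its cause, although they are also part of the workflow we would be adopting.

Next, the droplet settles, some cells wash away, and only neurons close to an electrode register. Our final rate is essentially the fraction of active electrodes multiplied by their average rate, so could silent electrodes manufacture the difference? We would need something like twelve active electrodes versus six, consistently across a batch. A droplet this dense should cover the array well, and occasional misplacement should largely average out over 12–24 wells, while randomisation spreads plate effects. Chance coverage is therefore an unlikely explanation.

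A batch that consistently supplies fewer active neurons could leave more electrodes silent, but that is a real failure to reproduce baseline activity. Dropping those electrodes would conceal it. We can keep the sixteen-electrode average and use active-electrode counts and rates from the same recordings to describe how the difference arises.

Provided the gap exceeds well-to-well scatter in the model, we can conclude that all three preparations develop spontaneous activity, with a reproducible upward trend but a roughly twofold difference in final level. That describes the whole preparation and does not show that individual neurons fire twice as fast, and three batches give only a rough idea of future variation. We can reasonably proceed to pharmacology pilots, with vehicle controls in every batch, responses expressed against each well's baseline, and effects confirmed across batches.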